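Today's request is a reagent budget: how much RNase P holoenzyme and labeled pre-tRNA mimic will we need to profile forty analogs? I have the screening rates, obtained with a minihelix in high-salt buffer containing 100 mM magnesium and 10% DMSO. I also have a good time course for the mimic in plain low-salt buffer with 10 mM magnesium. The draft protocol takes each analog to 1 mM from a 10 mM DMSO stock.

Before costing anything, I need to titrate DMSO against the mimic in the low-salt buffer. I will use 0, 0.5, 1, 2, 5 and 10%, and express each initial rate as a fraction of the first.

The draft implies 100 × 1 mM / 10 mM = 10% solvent, and neither dataset tells me what that does to this reaction. Minihelix cleavage with plenty of ions can survive 30%, whereas the mimic assay may start failing beyond 2% or even earlier. A budget built on my existing time course could buy reagents for plates that barely react. The precedent is narrow, which is another reason to measure.

If the fraction remains near one at 10%, the draft stands. If I am held to 2%, I need 50 mM stocks, or else fresh solids in PEG 200. I would try PEG at 10% final, after its own titration and a solubility check.

Then I can set enzyme concentration and read time from linear progress curves in the selected solvent, and multiply by the well count. That count must include solvent-free controls, with extra material for confirmation gels.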